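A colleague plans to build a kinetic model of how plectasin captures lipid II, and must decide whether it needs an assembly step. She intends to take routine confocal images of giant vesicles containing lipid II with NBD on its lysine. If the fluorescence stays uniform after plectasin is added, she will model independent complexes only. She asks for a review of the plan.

This plan would remove a real step from the model. Plectasin assembles, but its clusters do not show with NBD on the stem lysine, although binding does not require that side chain. She should obtain lipid II labelled at the far end of the isoprenyl tail, use 0.4 mol% in DOPC giant vesicles, and compare 1 µM plectasin with no treatment. Atomic force microscopy, with and without 1% unlabelled lipid II, supplies the dye-free confirmation. She should keep the assembly step and support it with those measurements.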